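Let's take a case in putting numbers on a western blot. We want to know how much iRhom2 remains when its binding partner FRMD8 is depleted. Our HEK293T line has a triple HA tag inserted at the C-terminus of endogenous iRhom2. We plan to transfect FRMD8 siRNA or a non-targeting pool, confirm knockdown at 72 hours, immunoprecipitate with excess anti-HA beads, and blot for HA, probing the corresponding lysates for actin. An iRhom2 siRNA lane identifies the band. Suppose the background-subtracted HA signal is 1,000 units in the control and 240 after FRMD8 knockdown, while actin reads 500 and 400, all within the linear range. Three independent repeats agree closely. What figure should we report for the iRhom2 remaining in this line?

Picture an iRhom2 molecule in these cells. It is made from its own locus, and as FRMD8 dwindles over the first day or two, it increasingly lacks its partner. By 72 hours it has probably spent a good while in that condition, and we confirm that knockdown still holds at harvest.

Then we lyse the cell, and our molecule waits hours on beads. Could it decay faster there without FRMD8? Cold and protease inhibitors, with trafficking halted, make a severalfold selective loss unlikely. Its HA tag is captured with or without the partner, and with beads in excess we should recover a similar fraction from both samples.

Actin never rides on the beads, so can it correct that signal? It can, provided we take the same proportions of each lysate for input and immunoprecipitation. It then tells us that the knockdown sample contained 80% as much material. Nothing here suggests that actin per cell has changed.

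We therefore divide 1,000 by 500 to get 2.0, and 240 by 400 to get 0.6. We report that about 30% of the tagged endogenous iRhom2 remains relative to the non-targeting control, a 70% reduction, 72 hours after FRMD8 siRNA.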